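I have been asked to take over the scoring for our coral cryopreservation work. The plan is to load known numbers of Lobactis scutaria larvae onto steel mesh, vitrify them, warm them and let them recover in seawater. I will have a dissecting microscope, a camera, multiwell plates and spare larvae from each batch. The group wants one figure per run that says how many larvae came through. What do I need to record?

My first instinct is to divide swimmers by larvae loaded and call that survival, but this assumes every swimmer came from a different larva. In this species, mesh vitrification leaves normal-looking swimmers with roughly a third to a half of the usual volume. They are probably pieces of cracked larvae, although each larva might instead shrink or shed tissue and remain one individual. Recovering fewer than I loaded won't reassure me, since deaths could hide any splitting.

So I need sizes as well as a count.

1. I will note the number loaded and hold back untreated larvae of the same batch and age.
2. At 24 hours after warming, I will count normally shaped bodies that swim directionally, leaving out anything stationary, spinning or irregular. The undersized swimmers pass this screen, so I can't stop here.
3. I will photograph swimmers and controls with a stage micrometer, in a shallow well with a flat meniscus.
4. I will fit an ellipse to each outline and treat the body as an oblate spheroid, V = (4/3)πb²c, with b half the major axis and c half the minor axis. Length would understate the loss, because a body of the same shape with a third of the volume is still about 70% as long.
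5. I will compare the two groups' histograms and medians.

If the volumes match, ordinary counting is reasonable. If the swimmers are smaller, I mustn't scale the count by the volume ratio, because that ratio doesn't tell me how many larvae they came from. Should the group need to know about double counting, I will vitrify some larvae singly and recover each in its own well. More than one swimmer in a well at 24 hours shows splitting.

My standard entry for each run will be swimmers recovered per larva loaded, with their median volume relative to controls next to it.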